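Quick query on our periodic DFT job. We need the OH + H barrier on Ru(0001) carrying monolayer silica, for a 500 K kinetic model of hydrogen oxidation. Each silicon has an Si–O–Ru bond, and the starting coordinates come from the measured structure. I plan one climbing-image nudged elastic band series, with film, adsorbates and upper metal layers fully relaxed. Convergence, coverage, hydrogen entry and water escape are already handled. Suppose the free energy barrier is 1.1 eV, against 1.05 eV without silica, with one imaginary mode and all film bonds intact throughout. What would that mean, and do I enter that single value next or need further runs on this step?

A single relaxed band serves well on bare metal because the surroundings have one well-defined structure, vibrate about it, and equilibrate between reactive events. We should see whether adding silica takes any of that away.

The main worry would be a cover whose position is poorly defined. A weakly bound silica bilayer can slide or lift at little cost, so a relaxed path might depend on its assumed registry and height, or exploit motion that an extended sheet couldn't follow. Our monolayer, though, is tied to ruthenium through an oxygen at every silicon. Those bonds fix both height and registry, and we start from the measured structure. Since they all survive along the path, the relaxation represents local flexing that the real film can manage at 500 K. Frozen or displaced films would add artificial constraints without improving our number.

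We could also have found the wrong saddle, but joining adjacent OH and H is a short, simple motion, and a converged climbing image with one imaginary mode is what we expect for it. Nothing suggests that film chemistry has become mixed into the step. Coverage and transport could change the overall kinetics considerably, but we have dealt with those separately.

That leaves the size of the difference. At 500 K, kT is about 0.043 eV, so an extra 0.05 eV nominally slows the step roughly threefold. This is within ordinary DFT uncertainty, even allowing for some cancellation between similar calculations. Because the barrier is a free energy, activation entropy is already included and the prefactor is simply kT/h.

We should enter 1.1 eV as the single free energy barrier at 500 K, with no further runs on this step. We can be reasonably confident that the anchored monolayer leaves the intrinsic OH + H barrier little changed, with the nominal threefold slowing too small to establish real inhibition.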